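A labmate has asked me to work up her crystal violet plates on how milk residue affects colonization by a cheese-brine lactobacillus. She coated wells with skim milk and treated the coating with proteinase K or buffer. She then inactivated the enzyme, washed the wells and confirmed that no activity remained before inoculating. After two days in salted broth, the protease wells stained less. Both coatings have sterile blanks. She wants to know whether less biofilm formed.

I would hesitate if protease had been put onto an established biofilm. There it can increase staining, as periodate can, possibly by leaving cells looser yet still stuck down. Here the enzyme touched only the milk coating and was gone before the bacteria arrived, so it never digested their matrix.

The routine workup will do. I'll subtract each coating's sterile blank, divide the treated mean by the buffer mean, and estimate uncertainty across independent cultures. If the decrease holds, I'll tell her that less biofilm formed on the digested residue.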